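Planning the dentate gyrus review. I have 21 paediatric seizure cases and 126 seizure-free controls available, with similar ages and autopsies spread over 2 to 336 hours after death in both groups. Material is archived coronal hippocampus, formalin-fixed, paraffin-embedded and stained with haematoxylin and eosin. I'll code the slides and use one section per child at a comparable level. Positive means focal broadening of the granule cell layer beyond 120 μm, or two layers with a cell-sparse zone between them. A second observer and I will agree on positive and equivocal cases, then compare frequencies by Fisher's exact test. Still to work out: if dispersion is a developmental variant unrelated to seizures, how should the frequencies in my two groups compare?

The feature of your material I would weigh most is the long range of postmortem intervals. Autolysis can shrink neurons, open spaces around them and loosen tissue, so a granule cell layer might look wider or split when it was compact in life. However, breakdown generally produces vacuolation, poor nuclear staining and empty clefts. It is much less likely to arrange granule cells into two layers separated by intact neuropil, or to broaden one stretch while its neighbours stay compact.

To create a difference between groups, that artefact would need to be both common and unevenly distributed. Your groups span the same intervals, so unless one is concentrated at the long end, any extra positives should fall on both sides. It could inflate the overall frequency a little, but is unlikely to alter the comparison. Checking whether positives cluster at long intervals would be enough.

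Sectioning also matters, because an oblique cut or a bend in the gyrus can broaden the layer, and a single section can miss a focal patch. With comparable coronal levels and one coded section per child, both groups have the same opportunity for either error. These effects limit your estimate of true prevalence more than your comparison.

If dispersion is a developmental variant unrelated to seizures, you should find it in both groups at similar proportions, with an odds ratio near one and a Fisher's test that is usually non-significant. Expect about six times as many positive controls simply because there are six times as many controls. For illustration, a frequency of 20 percent would give about 4 of 21 cases and 25 of 126 controls, with roughly 1 to 8 positive cases being ordinary sampling variation. That result would show that dispersion is not specific to seizures, although 21 cases could not exclude a modest association.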